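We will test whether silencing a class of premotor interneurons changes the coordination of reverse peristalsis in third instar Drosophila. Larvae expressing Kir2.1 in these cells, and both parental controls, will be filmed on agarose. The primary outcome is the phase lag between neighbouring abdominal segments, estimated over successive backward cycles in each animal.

Backward runs will be induced by tying one filament of dental floss around the thorax. Undisturbed larvae reverse for less than 1% of the time, seldom beyond two waves, so ordinary filming would supply too few successive cycles.

Because the response rate is uncertain, we will first film about ten larvae per genotype for 2 min each before, during and after tying, initially indenting the cuticle without cutting. We will proceed if tying produces bouts of three or more waves and normal crawling resumes on removal. Otherwise we will vary tension and placement on fresh animals, then try repeated head touch.

Tied larvae will settle for 30 s on 0.8% agarose in an inverted dish and be filmed for 1–2 min at 30 frames per second. Denticle bands A1–A8 will be tracked manually, with adjacent spacings giving the lengths of segments A1–A7. Phases will come from multitaper coherence with A7 at the dominant frequency.

We will report each genotype's responding fraction and compare phase lags during induced backward crawling, treating each larva as one replicate.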